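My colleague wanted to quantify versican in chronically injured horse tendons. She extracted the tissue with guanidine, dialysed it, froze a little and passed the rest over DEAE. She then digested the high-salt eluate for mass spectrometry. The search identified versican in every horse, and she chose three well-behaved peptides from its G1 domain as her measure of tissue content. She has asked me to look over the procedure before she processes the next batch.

I would thaw the reserved extracts and quantify G1 there. Remodelling can generate versikine, a G1 fragment that lacks glycosaminoglycans and leaves DEAE early, so her eluate may give less G1 signal than her input. Cleaner background is unlikely to rescue it: in aneurysmal aorta, proteoglycan enrichment is only around threefold, and G1 losses exceed the benefit. That balance needs checking in tendon. She should inject equal peptide amounts of input and eluate and compare G1 and C-terminal G3 separately, because a G3 increase can conceal a G1 decrease in summed versican.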